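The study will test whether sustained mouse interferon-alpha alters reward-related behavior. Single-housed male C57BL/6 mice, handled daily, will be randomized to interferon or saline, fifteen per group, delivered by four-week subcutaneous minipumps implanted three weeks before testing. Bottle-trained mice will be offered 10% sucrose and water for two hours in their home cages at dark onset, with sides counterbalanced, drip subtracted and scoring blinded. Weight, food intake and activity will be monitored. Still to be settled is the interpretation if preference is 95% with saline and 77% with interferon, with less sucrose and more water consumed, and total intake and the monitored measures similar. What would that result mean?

A fall in preference from 95% to 77% could reflect reduced reward value, but interferon can also make animals unwell, and a sick mouse may simply drink less. That explanation predicts lower total intake, usually with reduced feeding, weight or activity. Here those measures are similar, and the mice drink as much while shifting part of their intake to water. Extra thirst fits poorly too, because it should add water to the total instead of displacing sucrose.

Because 10% sucrose supplies appreciable energy, altered caloric need deserves consideration. Similar food intake and body weight give no sign of such a change, however, and a two-hour session limits the contribution of longer-term energy regulation. Dulled taste is another candidate, since inflammatory signaling can affect taste cells. It would be a serious rival with a solution near the detection threshold, but 10% is an intense stimulus for this sweet-preferring strain. A modest sensory loss should leave it easy to distinguish from water, so a substantial deficit would be needed to explain an eighteen-point drop.

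The procedure offers little else to separate the groups. Both undergo surgery, carry pumps, live singly and receive daily handling, and three weeks allows recovery while keeping the test within the delivery period. Bottle training reduces novelty avoidance, while counterbalancing, drip subtraction and blinding address side habits and measurement bias. The control value sits near the ceiling, which could conceal a small effect but would not manufacture a decrease.

Provided the difference is clear against the variation among the fifteen mice per group, the result would be read as a reduction in sucrose preference caused by sustained interferon-alpha, an anhedonia-like change in reward-related behavior that general sickness does not explain. Confidence in that reading is reasonably high. It makes no claim about whether pleasure or motivation is the component affected, and the study's question does not require one. The design can proceed as written with this interpretation specified in advance.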